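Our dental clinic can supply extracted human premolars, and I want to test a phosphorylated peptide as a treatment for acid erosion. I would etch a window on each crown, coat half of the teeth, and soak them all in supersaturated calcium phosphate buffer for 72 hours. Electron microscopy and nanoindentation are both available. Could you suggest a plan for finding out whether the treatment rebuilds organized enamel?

The layer you will image grows from ions in the bath, so its structure reflects the bath as well as the coating. On bovine enamel, two related peptides produce ordered mineral in artificial saliva yet disordered mineral after three days in buffer. Precipitation in the buffer might swamp their effect, or saliva might supply helpful modifiers, but neither explanation is confirmed. That contrast is not established for human teeth, so treat it as a risk. Artificial saliva does support ordered regrowth on coated, extracted human teeth.

Apply 25 µM preassembled peptide for 12 hours, then give the teeth six days in commercial artificial saliva at 37 °C, with fresh medium each day. Carry uncoated and unmodified-peptide teeth through the same steps, plus an effective coating if you have one. Reserve etched-only and sound enamel as references.

Look for a compact, aligned layer in cross-section and hardness recovery well beyond the controls. If teeth are plentiful, add coated and uncoated buffer groups for six days to learn whether that medium also suits your peptide. Otherwise, spend your premolars on the saliva experiment.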